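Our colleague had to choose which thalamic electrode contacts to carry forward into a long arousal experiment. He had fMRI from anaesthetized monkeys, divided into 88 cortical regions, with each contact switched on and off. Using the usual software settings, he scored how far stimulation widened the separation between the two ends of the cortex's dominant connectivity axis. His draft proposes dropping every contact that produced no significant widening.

These scores arise from keeping about nine connections per region, computing normalized angle similarities and embedding them. That pipeline can miss real changes in gradient range, so useful contacts might be dropped.

Before choosing, he should declare cosine at 10% density his main reanalysis and add normalized angle at 50% and 90%. Alpha has little influence and can remain 0.5. After confirming that all graphs are connected, he should report on-versus-off effect sizes within every setting, including the original. Support for cosine is limited, so contacts that widen the range consistently deserve preference.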